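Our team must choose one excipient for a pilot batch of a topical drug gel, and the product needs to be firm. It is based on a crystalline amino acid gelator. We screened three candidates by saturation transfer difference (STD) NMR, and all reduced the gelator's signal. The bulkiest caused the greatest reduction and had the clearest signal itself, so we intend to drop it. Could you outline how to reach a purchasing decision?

A fall in gelator STD can accompany a firmer, weaker or unaffected gel. Fibres have no fixed site count, so a bulky excipient can become part of them while still exchanging. Slower gelator release and a larger dissolved pool can both reduce the signal. You could be discarding your best candidate, so take all three through this plan.

Begin with fully relaxed proton NMR against a coaxial standard, after intensities level off. Include an excipient-free control matched in gelator concentration. For each component, the solid fraction equals 1 − visible concentration/total concentration.

Next, acquire carbon-13 cross-polarisation magic angle spinning (CP/MAS) spectra without drying the gels, which would precipitate dissolved excipient. Broadened excipient peaks point to incorporation. Sharp ones matching the pure substance, with additional powder diffraction reflections, reveal separate crystals.

Then repeat STD over 0.25–6 seconds, irradiating only the network, for instance at 0 ppm against a 40 ppm reference. Compute (I₀ − Isat)/I₀, where I₀ is the reference intensity, and fit STDmax[1 − exp(−kt)]. Use the initial slope, STDmax × k, to reduce distortion from relaxation and rebinding.

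Now sort the candidates. Favour one showing its own STD, broad CP/MAS peaks and increased solid gelator. One with weak STD and no CP/MAS peaks probably touches the surface and may leave firmness alone. One with neither probably remains dissolved. Where dissolved gelator increases, anticipate softening and monitor setting for hindered nucleation or growth. Remember that very slowly exchanging material escapes STD.

Cross-check with variable-temperature proton T₁. An incorporated, exchanging excipient follows the gelator, its protons sharing similar values until melting, whereas a free one behaves as in solution. Strong negative nuclear Overhauser effects with the gelator add support.

Place the order only after rheology, allowing that differences around 10% may be noise. This approach has little validation across gelators and mixing ratios, so test at your production composition.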